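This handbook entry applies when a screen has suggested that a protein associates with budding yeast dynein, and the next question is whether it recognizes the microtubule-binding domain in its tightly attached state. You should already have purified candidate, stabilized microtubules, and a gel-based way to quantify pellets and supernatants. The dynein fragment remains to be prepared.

1. Read the residue boundaries of any existing seryl-tRNA synthetase (SRS) fusion, because labels can mislead. Dyn1 3019–3309 has the 85:82 stalk alignment. Just four more residues, in 3015–3309, give weak 89:82 behavior and can reduce partner recruitment.
2. Build the strong binder from Dyn1 3097–3220, flanked by 23 outgoing and 29 returning SRS helix residues. Omit linkers so that SRS's coiled coil directly replaces the stalk.
3. For stalk-contacting candidates, choose disulfide-linked 3019–3309 K3077C/A3250C instead. Exclude reductants, since full strength requires that bond.
4. Express at 16 °C. Purify at pH 8.0 to allow concentrated stocks.
5. Verify affinity, since the graft's state is only inferred from it. Fit fraction bound = Bmax × T/(Kd + T), where T is excess polymerized tubulin. The graft should give roughly 1 µM.
6. Plot pelleted candidate against bound fusion, because matched inputs give different occupancies. Include microtubules alone and kinesin–SRS to reveal binding to tubulin or scaffold.
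7. Check state preference with whole motor domain, nucleotide-free versus ATP plus vanadate, because fusions only model these states.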